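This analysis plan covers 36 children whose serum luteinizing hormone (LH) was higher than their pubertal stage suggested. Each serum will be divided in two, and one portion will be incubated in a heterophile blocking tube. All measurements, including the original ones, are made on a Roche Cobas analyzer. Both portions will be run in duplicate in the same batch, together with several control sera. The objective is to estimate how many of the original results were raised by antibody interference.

Blocking tubes can produce erratic, sometimes enormous LH increases on Beckman Access/DxI, probably because their mouse antibodies interact with that assay's goat anti-mouse particles. Our measurements use Cobas, which lacks those particles and is barely affected by the treatment itself. The conventional interpretation therefore applies.

We will calculate each treated/untreated ratio and estimate the coefficient of variation (CV) from duplicates. Provided the controls remain stable, a decrease exceeding 2.8 × CV will count as probable interference. We will report that proportion with its confidence interval, noting that unchanged results cannot exclude interference.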